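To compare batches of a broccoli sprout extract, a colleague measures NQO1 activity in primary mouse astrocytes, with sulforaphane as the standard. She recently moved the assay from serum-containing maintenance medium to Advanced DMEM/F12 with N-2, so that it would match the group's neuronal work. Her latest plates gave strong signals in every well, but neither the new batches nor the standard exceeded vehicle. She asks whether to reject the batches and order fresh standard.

These plates cannot support rejecting anything, because the standard failed too. In human astrocytes, medium based on Advanced DMEM/F12 can raise resting Nrf2 activity enough that compounds acting through Keap1 have almost nothing left to induce. Sulforaphane acts through Keap1, and her strong vehicle signal fits that explanation. The evidence is limited and comes from human cells, so she needs to test it in her mouse cultures.

She should split one preparation among the old medium, the new medium and Neurobasal/B-27. Each gets vehicle or her existing standard for about 30 hours, and lysates should be diluted as needed to keep readings linear. She should compare vehicle activities per milligram of protein before calculating any fold changes. With a fixed ceiling, a medium that doubles the baseline halves the available fold induction.

If the standard works in the old medium while the new one gives a high, flat response, saturation is likely. Nrf2 siRNA, alongside a non-targeting control, can establish whether the rise depends on Nrf2. She should then retest the batches in a base that keeps the baseline low and the standard effective. Dropping N-2 or adding wells is unlikely to help.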